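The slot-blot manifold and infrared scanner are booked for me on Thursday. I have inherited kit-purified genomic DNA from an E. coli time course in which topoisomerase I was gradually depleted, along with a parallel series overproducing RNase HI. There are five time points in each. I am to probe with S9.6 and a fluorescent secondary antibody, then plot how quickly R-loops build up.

Most people would first subtract time zero from each slot and check that extra RNase HI flattens the curve. But S9.6 also binds double-stranded RNA, which can outlast the kit's RNase A. That RNA may rise during depletion and fall with RNase HI, giving the same curves. A better scanner cannot tell what the antibody bound.

So each time point needs its own background. I will put two 300 ng portions in RNase III buffer, give both about 2 units of RNase III to cut the duplex RNA, and give one RNase H too. After three hours at 37°C, I will phenol/chloroform extract, ethanol precipitate, and load half of each onto one membrane.

The value to plot is fluorescence after RNase III minus fluorescence after both enzymes. The second slot should be almost empty. If it is not, I will digest longer and leave any remainder uncounted. Even then, the curves will be semiquantitative and cover only hybrids that survived extraction.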